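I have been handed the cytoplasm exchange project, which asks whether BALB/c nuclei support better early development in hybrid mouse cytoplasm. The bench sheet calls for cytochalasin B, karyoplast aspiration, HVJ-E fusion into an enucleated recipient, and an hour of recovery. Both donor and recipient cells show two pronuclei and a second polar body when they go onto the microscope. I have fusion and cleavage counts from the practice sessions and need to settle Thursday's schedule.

Does that hour of recovery put anything at risk? It would concern me if I were moving spindles between unfertilized metaphase II oocytes. Aspiration and fusion can activate those cells even with HVJ-E, allowing anaphase to begin while they wait for ICSI. For that job I would inject the intact recipient first and exchange spindles immediately, with low cytochalasin and quick fusion. Since labs have had mixed results, I would also check both orders side by side on oocytes of equal age.

My cells already have two pronuclei and a second polar body, however. Sperm has entered and meiosis is finished, so there is no metaphase arrest left for my pipette to break.

I will follow the sheet as written. I will remove the recipient pronuclei, fuse in the donor pair, wash thoroughly, and confirm fusion after the recovery hour. Transfers within each strain will control for handling, and untouched zygotes will show whether culture conditions are sound. For each group, I will report blastocysts divided by successfully fused zygotes.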